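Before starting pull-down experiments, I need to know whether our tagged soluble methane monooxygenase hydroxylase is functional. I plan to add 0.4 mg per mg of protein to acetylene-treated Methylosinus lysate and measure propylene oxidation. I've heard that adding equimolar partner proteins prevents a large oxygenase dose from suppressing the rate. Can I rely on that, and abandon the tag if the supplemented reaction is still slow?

No, here the supplement is only a reasonable bet. In untreated lysate, isoprene monooxygenase's iron-deficient oxygenase at 5 µM roughly halves the rate alone and roughly doubles it with equimolar ferredoxin and coupling protein. Neither effect is assured with your enzyme in inactivated lysate.

Run duplicates at 0, 0.025, 0.1 and 0.25 mg per mg, with constant volumes and mock-treated lysate, going higher if rates climb. If all fail, try equimolar MMOB and reductase, alongside those partners alone. Keep the tag if any dose reproducibly beats its control.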